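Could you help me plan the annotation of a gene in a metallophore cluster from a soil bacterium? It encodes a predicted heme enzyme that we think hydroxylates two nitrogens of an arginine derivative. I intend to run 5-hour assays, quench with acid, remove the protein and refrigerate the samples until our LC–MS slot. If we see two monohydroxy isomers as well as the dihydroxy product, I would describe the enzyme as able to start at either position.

Before assigning that function, find out whether those isomers accumulate without the enzyme. In quenched arginine oxygenase supernatants, Nδ,Nω-dihydroxyarginine is lost within a week at room temperature as the monohydroxy signal builds, with spontaneous breakdown the leading explanation. Your compound, acid quench and refrigeration could change that behavior, so test it under your own conditions.

1. Arrange instrument access on the assay day, and seal replicate portions of protein-free supernatant with an internal standard.
2. Measure them immediately, after 5 hours and after a week at room temperature. Include refrigerated portions to test your intended storage. An enzyme-free reaction is no substitute, as it lacks the dihydroxy product.
3. Follow each isomer individually, using standard-matched MS/MS fragments if they coelute.
4. Give most weight to the 5-hour gain. If it accompanies dihydroxy loss and is fast enough to explain an isomer's fresh level, regard that isomer as a likely decay product. Otherwise, look for direct formation in short incubations.

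Keep your assay design for now, inject promptly, and leave "either position" out of the annotation until these results are in.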